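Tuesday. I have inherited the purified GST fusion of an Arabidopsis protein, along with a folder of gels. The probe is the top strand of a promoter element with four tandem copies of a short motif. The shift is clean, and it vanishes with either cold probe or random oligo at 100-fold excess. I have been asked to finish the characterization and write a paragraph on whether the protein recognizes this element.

My first impulse is to write "nonspecific," but what would a selective protein look like here? With limiting protein and saturating probe, the surviving signal is about 1/(1 + x/r), for fold excess x and competitor-to-probe Kd ratio r. If r is 10, I keep 9%, which I could easily read as an empty lane. And nobody has offered this protein the bottom strand. More titrations of random oligo would never tell me if that is its favorite.

So I need to order top strand, bottom strand, duplex, and scrambles matched in length and composition. I will also vary copy number at fixed length to see where binding levels off.

I will capture biotinylated versions at about 60 response units each for surface plasmon resonance, inject 50 to 800 nM protein in doublings, and adjust to bracket each Kd. Ratios of apparent Kd values will give me the preference. GST alone needs a run too.

For now, my paragraph says that it binds DNA, that excess unrelated DNA competes, and that selectivity is unresolved.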